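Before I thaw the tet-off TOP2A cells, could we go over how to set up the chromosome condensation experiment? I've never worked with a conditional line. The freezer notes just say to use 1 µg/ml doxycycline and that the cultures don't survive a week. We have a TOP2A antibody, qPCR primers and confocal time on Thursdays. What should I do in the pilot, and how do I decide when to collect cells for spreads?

Run a depletion time course, then collect at the earliest point when TOP2A protein bottoms out but cells still enter mitosis, probably 48 to 72 hours.

Grow the cells in tetracycline-free serum, since doxycycline switches the gene off, and freeze backups first. Sample with and without 1 µg/ml doxycycline daily for four days, refreshing it every 48 hours. Check viability, mitotic index and protein, blotting against diluted untreated lysate to confirm at least 90% loss. Skip qPCR, as mRNA falls before protein.

Make spreads at each point too. Give 0.1 µg/ml colcemid for an hour, swell in 75 mM KCl for 15 minutes, and fix in 3:1 methanol:acetic acid. Keep colcemid timing identical because arrest itself compacts chromosomes. Fixed cells keep at -20°C, ready to drop and DAPI stain for Thursday.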